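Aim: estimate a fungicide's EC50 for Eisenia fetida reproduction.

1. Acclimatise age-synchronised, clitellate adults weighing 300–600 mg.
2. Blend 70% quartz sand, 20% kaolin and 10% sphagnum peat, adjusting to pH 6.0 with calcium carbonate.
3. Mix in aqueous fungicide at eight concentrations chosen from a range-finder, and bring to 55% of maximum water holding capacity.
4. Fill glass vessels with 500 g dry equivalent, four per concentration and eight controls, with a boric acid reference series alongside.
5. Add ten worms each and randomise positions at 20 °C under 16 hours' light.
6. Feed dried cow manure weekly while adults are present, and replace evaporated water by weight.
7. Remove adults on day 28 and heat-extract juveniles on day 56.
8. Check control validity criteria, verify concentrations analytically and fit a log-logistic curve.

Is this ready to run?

Your EC50 depends on both the fungicide reaching the worms and their offspring reaching the counting tray. Starting with the chemical, some will bind to peat and kaolin, and some may degrade over eight weeks. Binding is part of what an EC50 in this standard artificial soil describes, and your analytical verification shows how actual concentrations compare with nominal ones. Poor solubility could make dosing uneven, but nothing here suggests that water is an unsuitable carrier. Glass limits losses to the walls, and at 55% of holding capacity, with only evaporated water replaced, there should be no drainage.

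Clean manure gives the worms an untreated food source and could reduce their exposure somewhat. They still live in and swallow treated soil, however, and withholding food would suppress reproduction in every vessel. Weekly feeding through day 28 leaves a final ration for the hatchlings, whose needs are small, and avoids a mouldy surplus afterwards. Serious food shortage would show up in the control juvenile counts.

Cocoons could be lost when the adults come out, but your procedure removes only adults and keeps the soil for further incubation. Cocoons take roughly three to four weeks to hatch at 20 °C, so some late ones may remain unhatched on day 56. That applies to controls too, and any extra delay caused by the fungicide is a legitimate part of the effect on juvenile production. Heat extraction relies on movement and could miss badly weakened juveniles, but these are most likely at high doses, where counts are already low and a few misses should barely move the midpoint.

Adult deaths at the top concentrations could also reduce offspring numbers. Your range-finder makes it likely that the series covers sublethal effects, and survival will be apparent on day 28.

I would run this as planned. I am fairly confident it will give a usable reproduction EC50 for this soil, with little risk of material bias from these steps.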